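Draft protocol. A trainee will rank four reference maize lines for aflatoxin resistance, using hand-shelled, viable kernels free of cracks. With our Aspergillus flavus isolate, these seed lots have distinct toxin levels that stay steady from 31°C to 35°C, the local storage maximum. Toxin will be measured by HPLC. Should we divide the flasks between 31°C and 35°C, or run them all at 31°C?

Comments. Shelling damage is the obvious concern, since wounds can erase resistance, but these kernels are intact.

Using one incubator does mean judging unlike candidates at a single setting. That misleads when they respond differently to a change in it, as when maize that resists at 31°C becomes as contaminated as susceptible maize at 35°C. These four lots, however, hold their levels across that range with this isolate. A second temperature has no change of rank to reveal, so take the second option.

1. Weigh 10 g of kernels per flask and adjust to 25% moisture.
2. Inoculate, fit gas-permeable stoppers and hold at 31°C for five days.
3. Use three replicates per line in each of two runs.
4. Measure toxin and sporulation, and compare log-transformed values.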